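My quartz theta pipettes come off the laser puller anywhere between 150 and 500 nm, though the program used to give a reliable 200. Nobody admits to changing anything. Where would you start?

I'd start with the optics, especially the gold retro mirror behind the capillary if yours is a P-2000. Deposits build up there and make heating weak and uneven without anyone changing a setting. With the power off, inspect it and clean it as the manual directs, since the coating scratches easily. Replace it if it's pitted.

Compare the stored program with your notebook, then work through these:

- Theta orientation and seating matter because the septum makes heating asymmetric. Load it the same way every time, clean the grooves, and check that worn clamps aren't letting it slip.
- The glass may have changed. Try an old lot or an unopened box, wipe each capillary with ethanol, let it dry, and avoid touching the middle.
- The puller may be drifting as it warms. Give it 15 to 30 minutes after switching on and leave a consistent minute or two between pulls.
- The puller bars may be sticking. Both should glide freely, with the cables seated on their pulleys. Don't oil them.

The quickest test is ten pulls with fixed orientation, recording the heat-on time and keeping both halves. A steady trend in time suggests thermal drift, while consistently unequal halves suggest alignment or a dragging bar. If the times jump around, try five single-barrel quartz capillaries with a suitable program. If those repeat well, suspect the theta glass or its loading.

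If the times and tapers are consistent but the openings aren't, look at what happens afterwards. Tips chip easily through handling or static, and bubbles distort sizes estimated from resistance, so check a few fresh ones by SEM.

Leave the program alone until the scatter is fixed. If the tips are then uniformly too large, raise the heat by about 10 units at a time in a copy of it. If both kinds of glass still scatter after cleaning, have the laser output and alignment serviced.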